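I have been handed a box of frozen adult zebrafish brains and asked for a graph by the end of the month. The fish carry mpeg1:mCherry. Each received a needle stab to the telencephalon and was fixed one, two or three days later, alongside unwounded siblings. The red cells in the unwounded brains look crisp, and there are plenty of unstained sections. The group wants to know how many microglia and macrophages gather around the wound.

Counting red cells is tempting, but those crisp controls tell me nothing about labelling in a wound. In freshly lesioned retina, this reporter misses many apparent macrophages, despite marking essentially every leukocyte in healthy tissue. New arrivals may express it late, or activated cells may turn it down. That evidence comes from one retinal lesion model, so I need to check it in brain.

I will stain for L-plastin in far red, add DAPI, and count every intact nucleus wrapped in L-plastin-positive cytoplasm, red or not. Demanding both colours would lose the same cells again. Engulfed pyknotic nuclei stay out. I will use three or four non-adjacent sections per fish and consistent anatomical boundaries.

L-plastin marks other leukocytes too, so each day needs neighbouring sections stained for Mpx and with H&E. If neutrophils are rare and irregular, vacuolated, debris-filled cells dominate, my count approximates microglia plus macrophages. Otherwise I will subtract neutrophils or call it total leukocytes.

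Finally, 1 − (double-positive cells / L-plastin-positive cells), calculated for each day, will show me what red alone would have missed.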